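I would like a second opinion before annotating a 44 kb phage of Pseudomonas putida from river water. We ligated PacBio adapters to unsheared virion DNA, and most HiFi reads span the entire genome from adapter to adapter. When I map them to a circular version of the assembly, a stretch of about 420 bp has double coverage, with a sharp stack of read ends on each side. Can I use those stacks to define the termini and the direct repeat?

The usual approach is to take the stacks as the termini, and its weakness is that they mark the ends of library molecules, which may differ from those of the genome. In Ion Torrent fragment libraries, limited evidence suggests that a stack and its coverage step can both fall about 75 bp inside a true end. Such positions stay approximate until run-off Sanger sequencing confirms them.

Your DNA, however, was never fragmented, and the reads cover whole virion molecules between their adapters. You are observing the chromosome ends themselves, with both repeat copies in a single read, so go ahead as usual.

Take the commonest read endpoint on each side as the terminus. Open the assembly at the left boundary of the repeat, and put a copy of the repeat at each end. Calculate its length as the right coordinate minus the left coordinate plus one, using the collapsed assembly. Then remap the reads to check that they align end to end with your linear sequence. You can report that length without a 75 bp caveat.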